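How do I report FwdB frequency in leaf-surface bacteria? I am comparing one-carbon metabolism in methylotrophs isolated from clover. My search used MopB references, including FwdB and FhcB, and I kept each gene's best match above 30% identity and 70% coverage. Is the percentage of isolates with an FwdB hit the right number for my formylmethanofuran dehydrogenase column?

That percentage may be too high. FhcB is a scaffold that kept the fold but lost the cofactor, and it can match FwdB best even with FhcB references present. Overall similarity hardly reflects one lost ligand.

Retranslate every candidate, whatever its score, allowing for selenocysteine. Align them with both families and use a solved FwdB structure to locate the metal ligand. Count an isolate only if a candidate has cysteine or selenocysteine there, then divide by all isolates. Give a second figure including unresolved fragments and ambiguous alignments. Passing this check still does not prove activity.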